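On a quick reading, I'd take a smooth voltage-dye calibration for a correct one. But the voltages are calculated from assumed ion permeabilities. Overstate those for sodium and chloride, and the voltage range shrinks, the dye looks too sensitive, and later responses are underestimated.

The surgical imaging case is similar. Lamp light leaking through a filter can make the background rise with wavelength. A fit that forbids this pushes the light into residuals and tumour marker estimates, probably understating weak signals. Both analyses make an estimate answer for a mistaken constraint.

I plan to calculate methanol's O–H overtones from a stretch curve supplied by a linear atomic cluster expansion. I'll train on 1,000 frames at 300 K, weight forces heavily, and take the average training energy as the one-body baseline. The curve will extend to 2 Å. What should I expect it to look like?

My baseline is another untested constraint that the fitted terms must work around. It corresponds to the permeabilities or the background, and my interaction coefficients to the dye sensitivity or marker level. Interactions vanish as atoms separate, so I'd be declaring loose atoms as stable as methanol. I expect a good curve near equilibrium, but it may sag further out, probably because nothing demands a deep well. That would crowd my upper levels together and exaggerate the anharmonicity.

Freeing the background helps the surgeon, but I need a better fixed value. The reference shapes the unsampled surface, so I'll fix the one-body terms to isolated C, H and O energies, in their ground spin states with my training settings. I'll allow no centring or free intercept, tolerate slightly higher test errors, and check the stretch directly before trusting any overtone.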